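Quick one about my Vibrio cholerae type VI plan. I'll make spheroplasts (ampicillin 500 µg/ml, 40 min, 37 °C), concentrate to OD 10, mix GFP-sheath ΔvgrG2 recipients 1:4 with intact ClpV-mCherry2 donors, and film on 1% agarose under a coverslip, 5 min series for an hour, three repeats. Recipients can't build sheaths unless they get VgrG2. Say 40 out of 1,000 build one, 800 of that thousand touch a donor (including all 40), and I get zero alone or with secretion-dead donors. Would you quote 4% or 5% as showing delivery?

Both numbers are right, but they answer different questions. The 4% is 40 out of all 1,000 recipients, so it partly reflects your mixing ratio and how tightly the cells packed on the pad. The 5% is 40 out of the 800 touching a donor. Since type VI delivery needs contact, those are the cells that had a chance to receive VgrG2, and that denominator is the more useful one.

Could the 40 have built sheaths without delivery? Your controls deal with that. Zero in recipients alone argues against leaky assembly, and zero with secretion-dead donors argues against rescue through mere contact or protein released from lysed cells. All 40 also touch a donor, whereas about eight would have fallen among the 200 non-contacting cells if contact were irrelevant. With GFP marking recipient sheaths and mCherry2 marking donors, you can tell whose sheath you are scoring.

The readout requires a recipient to receive VgrG2 and reuse it while you are filming, so describe it as the frequency of restored sheath assembly, which is a lower bound on delivery. Show the three repeats individually alongside the pooled count.

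I'd quote 5%, with the denominator stated: "Sheath assembly was restored in 5% of recipients contacting a donor (40/800; 4% of all recipients), and in none without donor contact or with secretion-deficient donors."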